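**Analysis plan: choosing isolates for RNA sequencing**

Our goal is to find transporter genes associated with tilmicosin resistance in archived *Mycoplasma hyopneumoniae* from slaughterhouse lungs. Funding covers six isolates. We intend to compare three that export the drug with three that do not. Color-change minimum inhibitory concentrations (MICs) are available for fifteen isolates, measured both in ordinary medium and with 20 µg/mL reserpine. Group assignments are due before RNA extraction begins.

The reserpine concentration behind these MICs is high enough to inhibit *M. hyopneumoniae* without any antibiotic, despite its use in related species. Slower cultures acidify later, so grouping on these values could turn the expression contrast into a comparison of reserpine sensitivity. No established correction exists, and we will therefore remeasure before assigning groups.

The repeat will use 5 µg/mL, at which strong responders can still drop by a few hundredfold. Support for this dose comes from a single laboratory lineage. In parallel, we will therefore expose about 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL in solvent-matched, antibiotic-free broth. Only doses that change color on time with the control qualify, and we will go below 5 if necessary. Four days of daily colony counts must also track the control.

The putative efflux group will require normal reserpine-only growth and a repeatable ratio of at least four, calculated as MIC alone over MIC with reserpine. Comparators will be labeled nonresponders, since efflux cannot be excluded. We will sequence 23S rRNA domain V because target mutations can mask shifts. Any transporter expression differences will be reported as correlations.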